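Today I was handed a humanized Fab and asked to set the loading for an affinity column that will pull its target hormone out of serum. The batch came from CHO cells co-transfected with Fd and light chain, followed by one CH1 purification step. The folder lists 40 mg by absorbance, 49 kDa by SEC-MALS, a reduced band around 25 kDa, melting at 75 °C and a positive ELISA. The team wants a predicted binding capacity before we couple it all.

Capacity depends on moles of binding sites. I could divide 40 mg by the molecular weight, but that assumes every molecule contains a light chain, and I see nothing here that establishes it.

BiP usually holds unpaired heavy chains inside the cell. Some humanized ones get out as disulfide-linked homodimers, even when light chain is available. Two Fd chains would bind CH1 resin, weigh about 50 kDa, reduce to 25 kDa and melt much like Fab. The ELISA only tells me that something binds. I could have pure Fab, or I could be about to fill much of the column with inactive protein.

Before coupling anything, I will do the following.

1. I will submit an unreduced aliquot for intact LC-MS, since this settles which species are present. I need predicted masses for Fd–light, Fd–Fd and light–light, each adjusted for modifications and lowered by 2 Da per disulfide. Merely seeing both chains after reduction would leave a mixture possible.
2. I will request an Fd-only transfection with the same purification. Plenty of clean dimer would show that this sequence is susceptible and give me a reference to test against the hormone. It would not tell me the proportion in my tube.
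3. I will separate the reduced chains and obtain their calibrated molar ratio, R, as Fd over light. Provided there are only Fab and Fd dimer, the dimer fraction is (R−1)/(R+1).
4. I will multiply total moles by 2/(R+1) to get the ceiling on capacity. An R of 1.5, for example, would leave 32 mg of Fab, before any coupling losses.
5. If dimer is present, I will ask for a new batch with fivefold excess light-chain plasmid. Light-chain affinity capture ought to rescue this one, though that is reasoning rather than established practice. Either way, I will recheck intact mass and binding.

For now, I will record the material as Fab, Fd homodimer or a mixture, with capacity still undetermined.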